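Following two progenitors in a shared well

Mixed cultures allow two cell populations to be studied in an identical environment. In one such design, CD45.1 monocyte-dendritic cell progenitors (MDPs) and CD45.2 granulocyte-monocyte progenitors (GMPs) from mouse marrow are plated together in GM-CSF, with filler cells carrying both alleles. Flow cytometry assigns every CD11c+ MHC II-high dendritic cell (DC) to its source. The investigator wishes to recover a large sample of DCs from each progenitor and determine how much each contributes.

Sharing a well does not put the two lineages on the same schedule. DCs from MDPs peak by about day 7, while those from GMPs peak after the second week, even with MDPs beside them. A single harvest at days 6–9 therefore favors the MDPs and greatly understates what the GMPs can supply. The design needs an early set of wells and a second set maintained for up to three weeks.

Begin with about 500–1,000 progenitors in total and 50,000 filler cells per well of a 24- or 48-well plate, recording the input of each type. Prepare enough replicates for both collections and for monitoring. Every three to four days, withdraw half the medium and add fresh medium with GM-CSF.

Analyze monitoring wells on days 7, 14, 17 and 21, working out each lineage separately:

Lineage yield = live cells in the well × fraction bearing that lineage's marker × DC fraction within that lineage.

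Use these numbers to locate the two peaks. A lineage's share of the DCs is misleading, because it can grow simply as the other lineage declines.

Take the early set near day 7 for MDP-derived cells and the late set for GMP-derived cells, using days 16–21 until local counts are available. Dislodge loose cells with gentle pipetting only, so that macrophages remain attached. Sort live CD11c+ MHC II-high cells by congenic marker, rejecting MHC II-intermediate precursors and macrophage-like cells.

The late GMP product should be predominantly CD32b-positive, although it is necessary to rule out masking by the CD16/32 block. CD32b cannot separate the lineages in old wells, since MDP-derived DCs express it too by day 21. To distinguish effects of ancestry from those of culture age, compare cells collected on the same day.

These kinetics come from one laboratory's GM-CSF-conditioned medium and should be verified locally. They cannot be assumed for FLT3 ligand, IL-4 supplementation or human progenitors.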